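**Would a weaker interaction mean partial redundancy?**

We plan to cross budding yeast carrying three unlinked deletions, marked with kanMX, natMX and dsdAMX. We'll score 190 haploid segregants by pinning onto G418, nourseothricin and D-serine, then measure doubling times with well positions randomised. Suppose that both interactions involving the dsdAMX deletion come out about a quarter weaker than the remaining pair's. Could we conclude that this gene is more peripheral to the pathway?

**Best answer**

Most readers will ask about edge effects, but randomising the wells keeps those from tracking genotype.

I would ask instead why both weak results depend on one classifying test. Whenever individuals are sorted into the wrong groups at random, the groups grow more alike, and every contrast built on that sorting shrinks.

Your sorting test is growth on D-serine. With balanced alleles and symmetric errors at rate e, that locus's interactions are multiplied by about 1 − 2e. Miscalling one strain in eight would produce your whole result, and you would demote a gene that matters as much as the others.

So you couldn't conclude that yet. Plate calls for dsdAMX can be wrong much more often than antibiotic calls. The evidence is limited and the cause unknown, but correct parental controls and 1:1 segregation won't exclude it. Type that locus by colony PCR in all 190, from the stocks you will phenotype. Use a flanking primer with one primer in the cassette and another in the native gene, giving a different product size for each allele. Retest disagreements from single colonies, and compare the interactions using the confirmed genotypes.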